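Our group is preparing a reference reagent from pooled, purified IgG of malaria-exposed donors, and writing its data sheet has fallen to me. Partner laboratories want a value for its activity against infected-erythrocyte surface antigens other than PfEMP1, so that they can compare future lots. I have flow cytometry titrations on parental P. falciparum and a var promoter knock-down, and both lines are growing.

I could copy the knock-down reading onto the sheet, but that assumes suppression is complete. Perhaps half of the reading comes from lingering PfEMP1, so I might certify twice the real activity.

I will first ask whether anyone has a matched SBP1 knockout, in which PfEMP1 transport fails. Otherwise, I need to clear the knock-down's surface enzymatically. Intact cells will get 15 minutes at 37 °C in 10 µg/mL TPCK-treated trypsin, followed by inhibitor and washing. More enzyme is no safer: RIFINs are said to endure this amount, but 1 mg/mL would cleave them and erase activity I mean to count.

I will stain these cells beside mock-treated parental and knock-down cells at one IgG concentration, subtracting uninfected-cell and naive-IgG backgrounds to get T, P and K, respectively. The sheet will list T/P, with (K − T)/P noted as inferred residual PfEMP1 binding.

This correction is not well established, so I want to see binding flatten over 0, 5 and 10 µg/mL, both digested lines reach a similar floor, and RIFIN and STEVOR remain intact by immunoblot.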